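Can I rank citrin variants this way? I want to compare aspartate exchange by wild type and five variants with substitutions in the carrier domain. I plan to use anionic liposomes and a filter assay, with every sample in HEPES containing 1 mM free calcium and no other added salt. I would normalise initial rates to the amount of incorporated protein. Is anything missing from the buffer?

Counts in this assay come from labelled aspartate exchanged into vesicles and retained on the filter. With citrin in anionic liposomes and salt-free buffer, that signal can vanish when calcium is chelated without replacement, making its return look like regulation. You never remove calcium, though. Every variant gets the same millimolar concentration, so the cation requirement is met equally throughout and you need no magnesium substitute. Keep your buffer, subtract the protein-free blank, and rank the variants by their normalised rates as planned.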